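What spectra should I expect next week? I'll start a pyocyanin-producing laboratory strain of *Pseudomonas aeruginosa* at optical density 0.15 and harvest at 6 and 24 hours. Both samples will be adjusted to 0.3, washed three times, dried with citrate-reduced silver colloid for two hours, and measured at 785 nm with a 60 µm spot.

Uneven drying rings are the usual concern, but your wide spot averages over much of that patchiness.

More important is that a lethal step follows the washing. Cells injured after cleaning can give up their contents, so the measurement becomes a snapshot of their interior. Drying apparently does this here, and you could misread pigment as poor washing, or its absence as a failure to produce any.

Expect that pyocyanin may dominate at 6 hours and be insignificant at 24, even if the older broth is blue-green. That happens in one laboratory strain, although not every isolate behaves alike. Add a 3-hour harvest, repeat in triplicate on three days, and compare with nucleobase standards and with pyocyanin, whose bands lie near 1350, 1560 and 1600 cm⁻¹. Measure the filtered final wash and an undried cell–colloid supernatant too. If drying releases the pigment, both should lack those bands.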